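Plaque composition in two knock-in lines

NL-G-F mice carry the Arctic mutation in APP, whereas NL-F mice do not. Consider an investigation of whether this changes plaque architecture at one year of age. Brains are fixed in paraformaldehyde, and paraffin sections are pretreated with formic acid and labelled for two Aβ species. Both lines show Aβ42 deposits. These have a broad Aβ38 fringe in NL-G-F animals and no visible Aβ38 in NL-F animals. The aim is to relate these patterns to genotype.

Both patterns can arise from the preparation. With paraformaldehyde and formic acid, Aβ38 may spread into a haze in NL-G-F tissue and fall below detection in NL-F tissue. Since Aβ42 is little affected, the slides look technically sound and invite a genetic explanation.

The decisive step is to change the fixative. Bouin's fluid preserves solid plaques and is suitable for both lines. Make it from saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid in the proportions 15:5:1, remembering that dry picric acid can explode. Brains should enter it directly after PBS perfusion and remain for one day. In a few mice per line, assign one hemisphere to paraformaldehyde.

After embedding, treat dewaxed sections with 98% formic acid for four minutes and repeat the double label, adding an N-terminal Aβ stain for overall shape. Confirm dense cores on neighbouring, acid-free sections with thioflavin S.

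Compare fixatives within animals first, using unchanged imaging settings, and only then compare genotypes in Bouin's tissue. A fringe or absence that depends on fixative cannot be assigned to the Arctic mutation. Support for this practice comes from qualitative immunofluorescence, so the paired controls remain necessary.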